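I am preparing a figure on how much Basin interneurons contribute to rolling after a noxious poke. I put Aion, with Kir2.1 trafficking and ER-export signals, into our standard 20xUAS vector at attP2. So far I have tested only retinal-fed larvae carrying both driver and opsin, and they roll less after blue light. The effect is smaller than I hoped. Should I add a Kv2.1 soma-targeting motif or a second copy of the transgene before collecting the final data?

Check whether your unlit larvae roll normally before adding anything. This form of Aion can impair behavior at 20xUAS without activation, leaving less rolling for light to suppress. A second copy could worsen that, and the Kv2.1 motif cannot be counted on in larvae.

1. Test unlit, retinal-fed experimental larvae alongside driver-only and effector-only animals.
2. If yours roll less, eliminate stray room and microscope light, give 595 nm light to close the channels, and repeat.
3. If rolling stays low, move the insert into 5xUAS pUAST-attB at attP2 and repeat the baseline comparison. That is the better starting level for this construct.
4. Score rolling before activation, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. Include GtACR1 with your driver as a reference.
5. Make the figure with the lowest tested expression that gives normal initial rolling, adequate inhibition, and recovery.

Support for 5xUAS is limited to Aion in one neuron type, so let your controls decide. If you switch to KCR1, begin with its validated 20xUAS lines and check them in the same way.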